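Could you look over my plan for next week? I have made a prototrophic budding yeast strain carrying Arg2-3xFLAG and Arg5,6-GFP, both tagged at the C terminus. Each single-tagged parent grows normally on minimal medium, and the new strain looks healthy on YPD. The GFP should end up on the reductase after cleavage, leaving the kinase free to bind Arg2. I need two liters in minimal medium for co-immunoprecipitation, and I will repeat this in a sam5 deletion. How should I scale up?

Normally one trusts the healthy parents and inoculates, but these two tags together can cause arginine auxotrophy, which YPD hides. Expect almost no growth until shown otherwise. Sparing the kinase does not protect you, perhaps because both tags weaken a larger assembly.

First spot tenfold dilutions of washed untagged, single-tagged and double-tagged cells on YPD, minimal medium, and minimal plus 1 mM arginine. If only the double needs arginine, move or change a tag and retest. Test each background separately, since deleting SAM5 can relieve this defect while making tagged Arg7 with Arg5,6 fail.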